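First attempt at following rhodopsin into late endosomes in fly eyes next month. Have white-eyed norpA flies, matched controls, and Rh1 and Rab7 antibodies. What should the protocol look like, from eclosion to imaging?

I'd run a light-exposure time course against dark-kept siblings.

1. Rear both genotypes in darkness at 25°C and collect newly eclosed flies under dim red light.
2. Expose them to continuous room light, recording lux at the vials and sampling ten flies at 0, 6, 24 and 48 hours. Give another group 48 hours of light, then 13 of darkness, so controls clear internalised Rh1 while norpA retains it.
3. Dissect retinas (dark samples under red light) and fix in 4% formaldehyde for 30 to 60 minutes.
4. Wash in PBS with 0.3% Triton and block in 5% serum for an hour.
5. Incubate with both primaries overnight at 4°C, wash, then add secondaries and phalloidin for two hours. Include a secondary-only control.
6. Wash, mount with spacers and take confocal stacks at identical settings. Count Rh1-positive Rab7 puncta per ommatidium, blind.

Pilot antibody dilutions and lighting first, dimming or shortening exposure if rhabdomeres deteriorate. Crescent-shaped rhabdomere staining is normal in whole mounts, so use cryosections to quantify that pool.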